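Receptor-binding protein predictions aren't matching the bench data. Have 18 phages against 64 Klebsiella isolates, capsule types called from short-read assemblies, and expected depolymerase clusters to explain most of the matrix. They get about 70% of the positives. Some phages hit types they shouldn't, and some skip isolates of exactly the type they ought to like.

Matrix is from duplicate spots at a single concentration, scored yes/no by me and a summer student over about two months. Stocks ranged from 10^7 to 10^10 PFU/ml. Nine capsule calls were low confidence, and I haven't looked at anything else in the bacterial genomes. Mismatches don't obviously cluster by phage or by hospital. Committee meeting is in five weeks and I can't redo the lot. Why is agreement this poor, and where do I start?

I suspect the spot matrix most. Concentrated stocks can clear lawns without replicating, depolymerase alone can mimic a positive, and your titres span a thousandfold. Still, 70% is respectable, and some misses will be real, since a matching capsule only gets a phage attached.

1. This week, separate unexpected hits from unexpected misses and compare each with titre, scorer and date. Recalculate agreement without the nine uncertain isolates.
2. Rerun those nine with current Kaptive. In resistant isolates of the right type, check for disrupted capsule genes, especially wcaJ or wbaP, because capsule-negative strains can keep their locus call. Insertion sequences often hide at contig breaks.
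3. In weeks two and three, retest about 40 mismatches and 20 agreeing pairs. Spot tenfold dilutions from matched titres alongside the propagation host, photograph them, and score plaques, clearing and halos separately and blind. Clearing that dilutes out without plaques suggests a false hit, but does not exclude replication.
4. In week four, run adsorption assays on a few confirmed misses. Poor binding suggests an altered capsule, while normal binding suggests intracellular defence, so try DefenseFinder or PADLOC. For confirmed unexpected hits, look for additional receptor-binding proteins or a shared O antigen.

Some Acinetobacter phages replicate in broth on strains they never plaque on. That may not hold for Klebsiella, but for a few unexplained pairs you could passage 10^4 PFU/ml with the isolate for three days, diluting 1:100 daily, then titre on a host that gives plaques. Counts well above phage-only and bacteria-only controls mean replication.

Show the committee how many retested mismatches were assay, typing or biology. If time runs short, prioritise the dilution retest.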